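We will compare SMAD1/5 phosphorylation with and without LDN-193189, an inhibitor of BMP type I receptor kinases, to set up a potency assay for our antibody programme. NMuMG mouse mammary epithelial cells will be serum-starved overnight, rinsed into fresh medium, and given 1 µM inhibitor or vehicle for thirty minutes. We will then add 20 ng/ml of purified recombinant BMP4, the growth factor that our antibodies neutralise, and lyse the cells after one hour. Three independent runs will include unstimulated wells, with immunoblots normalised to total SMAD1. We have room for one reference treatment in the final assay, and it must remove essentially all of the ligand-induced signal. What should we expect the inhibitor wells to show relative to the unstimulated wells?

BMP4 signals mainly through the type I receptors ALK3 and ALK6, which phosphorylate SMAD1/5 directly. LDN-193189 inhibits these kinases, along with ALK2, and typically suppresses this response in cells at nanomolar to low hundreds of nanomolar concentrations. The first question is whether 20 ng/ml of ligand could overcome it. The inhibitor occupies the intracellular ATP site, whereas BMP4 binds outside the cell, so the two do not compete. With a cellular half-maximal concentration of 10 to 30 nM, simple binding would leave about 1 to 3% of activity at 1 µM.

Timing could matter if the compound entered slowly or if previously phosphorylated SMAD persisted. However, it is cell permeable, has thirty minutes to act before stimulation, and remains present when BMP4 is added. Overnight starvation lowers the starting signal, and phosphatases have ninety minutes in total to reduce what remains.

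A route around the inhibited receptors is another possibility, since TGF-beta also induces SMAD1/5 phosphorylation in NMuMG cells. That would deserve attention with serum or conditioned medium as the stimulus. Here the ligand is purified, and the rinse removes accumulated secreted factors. Whether the inhibitor could fully block a TGF-beta response therefore does not need settling for this assay. BMP4 does not signal through the TGF-beta receptor, and any small background from factors released during the incubation should also appear in the unstimulated wells. The increase that the reference must remove comes from the very kinases it targets.

At 1 µM the compound can affect other kinases too, which would matter if it killed cells or changed the amount of SMAD1. Ninety minutes allows little of either, and normalising to total SMAD1 accounts for modest differences. It will also suppress signalling from any BMP that the cells make themselves, so the treated wells could fall a little below baseline.

The inhibitor wells should show phospho-SMAD1/5 at or slightly below the unstimulated level, with essentially all of the induced signal gone. Confidence is high because the stimulus is purified BMP4 and the dose leaves a wide margin. The three runs should proceed as planned, with LDN-193189 alone as the reference treatment.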